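In primer extension on RPA-coated, singly primed circular DNA with RFC and ATP, purified human Polη with all three PCNA-interacting (PIP) boxes mutated extends less with PCNA than without it. Monoubiquitinated PCNA (Ub-PCNA) also inhibits it, even though its ubiquitin-binding zinc finger (UBZ) is intact. If you expect this mutant to ignore PCNA, or to be stimulated by Ub-PCNA, you could discard a good preparation.

Polη's UBZ needs at least one PIP box to give net stimulation. Why extension falls below the no-clamp level is unsettled. Loaded PCNA may hinder access to the primer end, or RFC held there with it may be responsible.

Predict the direction from the motifs that remain, comparing each protein with its own no-clamp lane. PIP1 and PIP3 adjoin the catalytic domain, and PIP2 is C-terminal.

| Polη | PCNA | Ub-PCNA |
|---|---|---|
| Wild type | Increased | Increased further |
| UBZ mutant | Increased | No further increase |
| Only PIP1 or PIP3, plus UBZ | Marginally increased | Increased |
| Only PIP2, plus UBZ | Decreased | Slightly increased |
| No PIP boxes, UBZ intact | Decreased | Decreased |

These directions are qualitative, so take any numerical limits from your own replicates of verified preparations.

Run mutant and wild type side by side with no clamp, PCNA and Ub-PCNA, at 0.25, 0.5 and 1 nM polymerase. Workable conditions are 1.3 nM template, 364 nM RPA, 10.4 nM RFC and 20 nM PCNA trimer, with 50 mM NaCl, 10 mM magnesium chloride, 1 mM ATP and 0.1 mM of each dNTP, at pH 7.5 for 10 minutes at 30°C. Make sure that the no-clamp signal can reveal a decrease, and judge basal activity against a reference preparation.

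Whether the inhibition holds on damaged or linear templates, or at other salt and protein levels, isn't established, so run the same comparison there. Don't require it of Polκ or Polι: their PIP-less forms lose stimulation by PCNA, but inhibition isn't established. Polη's stimulation broadly tracks its protection of cells from UV, and the triple mutant is impaired there too. There are exceptions: with only PIP2 and the UBZ, Polη protects almost fully.

If wild type isn't stimulated, troubleshoot the assay first. If the triple mutant is flat or stimulated, verify its identity and your conditions before discarding it. If wild type rises and the triple mutant has normal basal activity but falls with both clamps, that is the expected pattern. It doesn't prove identity or purity, but it is no reason to reject the preparation.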